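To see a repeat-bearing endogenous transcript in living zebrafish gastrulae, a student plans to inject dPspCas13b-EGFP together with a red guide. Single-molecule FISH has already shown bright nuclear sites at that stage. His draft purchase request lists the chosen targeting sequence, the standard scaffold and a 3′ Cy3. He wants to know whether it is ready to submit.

That 3′ Cy3 would sit on the direct repeat, since PspCas13b guides run spacer first and repeat last. Green spots appear only when the protein recognizes that repeat and is led to the RNA. A dye there can prevent labeling while still glowing, whereas the opposite end is free to carry it. He should therefore request 5′ Cy3 and an unmodified repeat, which should even outperform plain guide. The evidence is limited and the mechanism unproven, so he should compare green puncta with those from unmodified and non-targeting guides, checking against his FISH.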